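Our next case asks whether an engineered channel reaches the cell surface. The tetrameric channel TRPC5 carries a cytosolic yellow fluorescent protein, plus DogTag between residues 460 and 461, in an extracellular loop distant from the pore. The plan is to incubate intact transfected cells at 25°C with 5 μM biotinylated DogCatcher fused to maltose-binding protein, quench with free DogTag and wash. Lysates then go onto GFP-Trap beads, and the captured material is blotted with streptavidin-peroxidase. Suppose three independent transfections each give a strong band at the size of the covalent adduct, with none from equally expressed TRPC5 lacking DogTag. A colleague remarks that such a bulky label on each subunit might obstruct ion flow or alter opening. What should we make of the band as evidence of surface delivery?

I start with what has to happen for this band to appear. DogCatcher fused to maltose-binding protein cannot cross an intact membrane, so it must meet DogTag outside the cell. GFP-Trap then selects the channel, and the adduct's size and its absence without DogTag argue against endogenous biotinylated proteins or nonspecific sticking.

Could the probe have reached channels that never left the interior? Reaction after lysis would allow that, but the quench and wash remove active Catcher beforehand. A few leaky cells could contribute, although the tag on internal channels faces the organelle lumen, behind a second membrane. To explain a strong band, damage would have to be substantial in all three transfections, which seems unlikely under such mild conditions.

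My colleague could be right that bulky labels alter conduction or gating, even away from the pore. But the blot needs no ion flow, and a channel must already be exposed before the label can affect it. Even complete block would leave that evidence intact.

I would therefore accept the band as good evidence that tagged TRPC5 reaches the cell surface. It does not tell me what fraction gets there or whether those channels work. Function would need recordings before and after labelling.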